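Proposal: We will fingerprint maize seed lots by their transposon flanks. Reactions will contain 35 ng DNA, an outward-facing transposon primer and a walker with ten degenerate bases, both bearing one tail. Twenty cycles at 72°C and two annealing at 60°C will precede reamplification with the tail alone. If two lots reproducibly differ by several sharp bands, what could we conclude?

Review: Wanted and unwanted products here depend on the same inefficient step, but need it different numbers of times. Whatever requires a rare event twice can stay scarce despite abundant opportunities. A junction, already copied by the specific primer, needs one walker priming, whereas an anonymous fragment needs two. Judging by the genome's many walker sites would therefore overstate background, and you might dismiss insertion markers as random fingerprints.

Probably because of this asymmetry, discrete bands after only two permissive cycles can be expected to be true junctions. Run round one with each primer alone and with both, then reamplify all three. If only the pair gives bands, conclude that the lots differ at transposon junctions, and clone a few to confirm. A missing band need not mean a missing insertion. If the walker alone gives bands, drop to one permissive cycle.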